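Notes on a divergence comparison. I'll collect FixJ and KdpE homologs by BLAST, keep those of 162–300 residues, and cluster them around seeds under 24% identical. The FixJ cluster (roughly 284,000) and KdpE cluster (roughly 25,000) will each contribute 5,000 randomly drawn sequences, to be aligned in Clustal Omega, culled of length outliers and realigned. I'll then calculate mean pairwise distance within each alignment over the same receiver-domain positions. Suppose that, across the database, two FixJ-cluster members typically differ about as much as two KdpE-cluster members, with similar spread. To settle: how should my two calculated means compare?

You are sampling under 2% of the FixJ cluster but about 20% of the KdpE cluster, so it is fair to wonder whether FixJ will be represented less faithfully. However, every pair within a cluster has the same chance of being drawn, making the sample's mean pairwise distance unbiased whatever the cluster's size. Precision depends mainly on the number drawn. If sequences vary in their average distance to the others with a standard deviation of roughly 0.05 differences per site, the standard error is about 2 × 0.05/√5,000, or 0.0014. KdpE's larger sampling fraction reduces that by only about a tenth, and any lineage rare enough to be missed would barely affect the mean.

Culling and alignment could also shift the means if they removed or misaligned a large, divergent subgroup in just one family. With lengths already restricted and the comparison confined to the same readily aligned receiver positions, that effect should be small.

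Given your supposition, the two means should be approximately equal, with sampling differences of roughly a few thousandths in uncorrected distance. FixJ's elevenfold larger cluster will not make its mean larger, and the comparison is sound as planned.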